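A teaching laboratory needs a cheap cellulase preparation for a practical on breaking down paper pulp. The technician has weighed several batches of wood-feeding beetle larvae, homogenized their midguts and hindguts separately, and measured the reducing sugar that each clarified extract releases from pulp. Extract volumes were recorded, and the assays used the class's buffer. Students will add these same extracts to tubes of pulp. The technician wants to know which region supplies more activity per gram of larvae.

Start with what enters an extract. A segment contributes activity L from its lumen and activity W from its wall, so the assay reports T = L + W.

Next ask which terms can act on the substrate. In a living larva, swallowed wood lies within the midgut's peritrophic membrane and probably meets only L. Writing the luminal share as f gives L = fT. When f differs greatly between regions, T can rank their capacity to digest wood incorrectly, and contents must be assayed apart from walls.

Here, however, the pulp meets the extract in a test tube. No membrane stands between them, and enzymes extracted from the wall work alongside those from the lumen. The useful activity is L + W, which is exactly what was measured, so f drops out of the problem.

The ordinary calculation follows. Yield per gram equals the blank-corrected µmol of reducing sugar per minute, multiplied by extract volume over assayed volume, divided by the batch's body mass. Compare the regions within each batch and use the one with the higher yield.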